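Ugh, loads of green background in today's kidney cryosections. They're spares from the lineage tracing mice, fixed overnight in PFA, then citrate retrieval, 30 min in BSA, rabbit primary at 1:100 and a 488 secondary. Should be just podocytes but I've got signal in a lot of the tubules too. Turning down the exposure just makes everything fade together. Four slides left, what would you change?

My best bet is tubular autofluorescence, which is strong in green after overnight PFA. I'd switch to a far-red secondary such as Alexa 647, provided your lineage reporter leaves that channel free.

First, spend one slide on controls. Retrieve and block as before, give one section buffer only and another the 488 secondary only, and image at today's settings.

- If the unstained tubules glow, it's autofluorescence or surviving reporter. Far-red helps with both. Autofluorescence usually shows in several channels. Check the genotype too, since citrate heating usually kills GFP fluorescence but YFP can stay bright in the 488 channel. This varies between labs, so compare with an unstained, reporter-negative kidney section retrieved the same way.
- If they glow only with secondary, use a highly cross-adsorbed one at 1:500 to 1:1000, and block for an hour in 5 to 10% serum from its host.
- If both are clean, the primary is probably too concentrated, so try 1:300 and 1:1000. If it's against the reporter, tubular signal could also be real recombination.

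On slide two, combine far-red, serum block and the primary dilutions overnight at 4°C, with three 10 minute washes after each antibody. Keep the last two for whichever condition works.

If you're stuck with green and it's autofluorescence, try 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after staining, then rinse without detergent. Keep it off far-red slides, where it adds background.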